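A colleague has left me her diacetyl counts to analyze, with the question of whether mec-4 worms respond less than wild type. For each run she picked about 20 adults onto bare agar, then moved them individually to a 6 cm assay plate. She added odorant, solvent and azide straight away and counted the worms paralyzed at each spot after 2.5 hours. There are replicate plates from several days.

Does it matter that the odor went on immediately? It would if these mec-4 worms had been washed, because they would then clump for about 15 minutes and start navigating after wild type. Hers were picked and placed one at a time, so there was no wash-induced clump to wait out. Her schedule is fine.

I will calculate the usual (odor − control) / (odor + control) for each plate and compare strains across days. With only 20 animals per plate the indices will be noisy, so I will show their spread and the numbers trapped.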